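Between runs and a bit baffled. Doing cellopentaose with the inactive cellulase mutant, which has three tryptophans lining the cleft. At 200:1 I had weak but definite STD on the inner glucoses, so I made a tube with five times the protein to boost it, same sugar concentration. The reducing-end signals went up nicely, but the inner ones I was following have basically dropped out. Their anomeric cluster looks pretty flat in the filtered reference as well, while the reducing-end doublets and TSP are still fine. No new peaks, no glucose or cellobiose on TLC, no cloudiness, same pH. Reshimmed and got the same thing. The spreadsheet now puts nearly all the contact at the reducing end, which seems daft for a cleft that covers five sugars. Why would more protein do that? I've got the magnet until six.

This is most likely exchange broadening. The tryptophans give the inner glucoses large bound shifts, and five times the protein means up to five times the bound fraction. Those lines broaden and your relaxation filter removes them from both spectra. The spreadsheet then gives 100% to a survivor, so discard that map.

Before six, I would do the following:

- Run a quick 1D with the filter off and overlay it with free cellopentaose under the same conditions. Inner signals that are broad only with protein would support this.
- Return to 200:1, using the old tube or adding sugar. Check those linewidths too, then spend the remaining time on scans.
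- Shorten or drop the filter, subtracting a protein-only STD if the background intrudes.

If the lines stay broad, add more sugar or try 10 degrees warmer, protein permitting, to speed exchange. Calculate percentages only if they sharpen. Otherwise, report both regions as probably involved, the inner glucoses from broadening (STD unmeasurable) and the reducing end from STD. Keep today's spectra, since the selective broadening is evidence in itself.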